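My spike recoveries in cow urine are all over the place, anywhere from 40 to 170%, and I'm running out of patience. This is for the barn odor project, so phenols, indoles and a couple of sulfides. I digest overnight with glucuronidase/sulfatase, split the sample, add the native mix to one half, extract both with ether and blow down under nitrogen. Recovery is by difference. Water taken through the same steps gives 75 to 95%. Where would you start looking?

I'd start with the size of the spike relative to what's already there. Digested cow urine can contain hundreds of mg/L of p-cresol, so you may be subtracting two large, noisy numbers. With 100 units present and 10 added, a 5% error on each half gives about 70 percentage points of uncertainty in recovery. Water has no background, so it looks fine.

Plot your existing recoveries against the ratio of spike to native level for each compound. If the scatter shrinks as that ratio rises, you have your answer. I'd work through the causes in this order:

1. The spike is too small. Add two to three times the native amount of each compound, as measured in the digest. Do this for the sulfides too, since snail enzyme can raise dimethyl trisulfide tenfold or more in human urine and might do so in cow urine. Keep both halves within the linear range, which probably means diluted urine for cresol and a separate run for trace compounds.

2. Extraction or blowdown varies between halves. Urine forms emulsions, so ether recovery is less consistent than with water. Adjust the digest to pH 6 to 7 before splitting, add salt and centrifuge. Evaporate cold to a fixed volume, never to dryness.

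3. The matrix changes the instrument response. In GC, urine residue can mask active inlet sites and push results above 100%. Fit a fresh liner and compare calibration slopes in extract and solvent. If they differ, calibrate in matrix.

4. The sulfides are reacting or forming in the urine. Suspect this if they alone misbehave, and keep both halves cold, capped and on identical timing.

To separate these in one batch, take a single pooled digest and run triplicates unspiked, generously spiked before extraction, and spiked just before injection. If both spiked sets recover well, spike size was the problem. Poor recovery of only the early spike points to preparation, while a biased late spike points to the measurement.

The best lasting fix is deuterated internal standards added before extraction, since they correct for losses and response together. If the sulfides still wander, measure them separately by headspace SPME.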